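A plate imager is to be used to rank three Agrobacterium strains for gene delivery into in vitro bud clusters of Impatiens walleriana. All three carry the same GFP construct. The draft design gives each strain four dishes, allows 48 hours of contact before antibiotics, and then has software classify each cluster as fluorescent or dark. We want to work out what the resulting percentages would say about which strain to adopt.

Give every strain six days of co-culture before selection. The need for this follows from how the percentages are made.

Each score is the number of fluorescent clusters divided by the number inoculated, and the imager can only count expression that has occurred. In I. walleriana bud clusters, one or two days with Agrobacterium gives no GFP expression. Six or seven days gives it in roughly 30% of explants. At 48 hours, then, even a usable strain can score zero. Subtracting one zero from another reveals nothing about the strains, and extra dishes would only repeat the blank.

The design must therefore keep tissue and bacteria together longer without losing the tissue. After inoculation, pipette off the suspension and lay the clusters in 100 mm dishes on filter paper dampened with 40 µL of inoculation medium, without agar. Hold them at 24°C in darkness and watch for drying and overgrowth.

The resulting scores rank expression, since fluorescence alone cannot prove integration. Replace 48 hours with six days in all twelve dishes, and compare the strains on that footing.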